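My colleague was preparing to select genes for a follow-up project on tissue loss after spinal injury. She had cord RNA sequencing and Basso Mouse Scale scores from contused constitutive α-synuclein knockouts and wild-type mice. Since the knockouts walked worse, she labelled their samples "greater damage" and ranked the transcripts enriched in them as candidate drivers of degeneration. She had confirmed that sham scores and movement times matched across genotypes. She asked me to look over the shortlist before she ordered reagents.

The shortlist depends on a label that may be backwards. Such knockouts can walk about two points worse while preserving more axons, so her supposed degeneration genes could accompany protection. The likely explanation is that injury increases reliance on dopamine and uncovers a compensated weakness. Her checks miss it because shams lack the injury and poorly stepping mice can still move frequently.

Before ordering, she should test for reversibility in a fresh injured cohort. At one and two weeks, blinded raters score both genotypes immediately before and 15 minutes after intraperitoneal SKF-81297 at 1 mg/kg. This D1/D5 agonist works without dopamine release. She should subtract each animal's first score from its second, compare genotypes, and measure 10 minutes of movement in both drug states. Randomized vehicle groups are advisable because the approach is only lightly tested.

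If knockouts alone improve temporarily without becoming more active, underdriven surviving circuits are plausible. Failure to respond would not confirm damage. Either way, her labels should come from axon and neuron counts extending about 600 µm from the epicentre, examined separately in males and females.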